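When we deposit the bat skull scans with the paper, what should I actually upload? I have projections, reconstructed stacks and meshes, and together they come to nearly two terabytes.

Upload the reconstructed stacks and the meshes you analysed, with their metadata. The stacks let people check and reuse your work, while the projections are rarely needed and can go in your institution's archive.

For each specimen, I'd include:

1. The stack as lossless TIFFs at the original resolution and bit depth, cropped to the skull with a small margin. Removing empty space often cuts the size dramatically.
2. The mesh as PLY or STL, with units and a note of any smoothing or decimation.
3. The scanner and reconstruction logs, which record the settings.
4. A row in a shared spreadsheet giving species, museum number, voxel size and file names.
5. Any landmarks, segmentations or measurements behind your results.

MorphoSource is the usual home for skull scans and can issue DOIs for individual datasets. Zenodo or Dryad suits the accompanying tables and code. Check size limits and fees first, and deposit the projections too if your funder or journal requires them, or if the paper concerns reconstruction methods.

If the skulls are borrowed, confirm the museum's sharing terms before uploading, as some require control over downloads. Then upload one specimen, download it again and check that the skull length is right before doing the rest, because TIFF stacks easily lose their scale.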